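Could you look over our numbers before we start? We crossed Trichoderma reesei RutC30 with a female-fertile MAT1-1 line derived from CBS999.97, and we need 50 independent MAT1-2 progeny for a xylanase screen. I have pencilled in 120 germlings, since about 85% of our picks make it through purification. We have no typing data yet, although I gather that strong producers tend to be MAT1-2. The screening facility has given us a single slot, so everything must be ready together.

Plan on about 330 germlings. Your 120 would give roughly 100 cultures, and I would expect only a little over a quarter of them to be MAT1-2.

1. Start with the pedigree. RutC30 has been heavily mutagenized and has rearranged chromosomes, so you cannot assume 1:1 among its viable progeny. If spores carrying one allele die more often, even perfectly random picks will be short of that allele.

2. Use the whole-population frequency. For this pairing, take p = 0.27 as a planning value and 0.22 as a cautious lower value. The evidence comes from just one parental pair, and spore death through rearrangement is plausible but unproven. If your line differs or time permits, type 50–100 unselected isolates first and substitute your own fraction and its lower confidence limit.

3. Set aside the remark about strong producers. MAT1-2 is enriched among them relative to a low baseline, and you should expect it to be a minority even there.

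4. Work out the numbers. On average you must type 50/0.27, or about 185 isolates. For about 95% assurance, choose the smallest n for which np − 1.645√(np(1−p)) ≥ 49.5. This gives 224 at p = 0.27 and 277 at p = 0.22. With only one slot, use 277, and divide by 0.85 to get 326 picks.

5. Spread about 30 ascospores on each water-agar plate and incubate at 30°C for at least 48 hours. Contaminating conidia barely develop on this medium. Pour spare plates, since not every spore will germinate, and pick every germling on each plate you use so that you do not favour fast growers. Freeze the remaining ascospores.

6. Type the purified cultures against fertile testers of both mating types. Compare the observed MAT1-2 fraction and its binomial interval with 0.27, and use your own count when sizing future batches from these parents.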